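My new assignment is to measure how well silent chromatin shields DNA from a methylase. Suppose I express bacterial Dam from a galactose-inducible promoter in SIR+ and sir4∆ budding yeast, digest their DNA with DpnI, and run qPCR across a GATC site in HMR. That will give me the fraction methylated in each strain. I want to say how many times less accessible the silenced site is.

I need to settle the induction schedule before anything else. Permanent growth in galactose would be easy, but with abundant T7 polymerase as the probe, it shrinks HMR repression to about 2.5-fold, from about 200-fold at two hours after induction. That difference is unexplained. Whether methylases behave this way hasn't been established, so I'll run both schedules.

For the timed arm, I'll grow cells in 2% raffinose to an OD600 around 0.7, take a zero sample, and bring prewarmed galactose to 2%. I'll sample early, including at two hours, topping up with galactose medium to steady the density. Since that timing comes from T7, I must confirm that sir4∆ methylation is clear by then. Cells without Dam will give the background, and a blot will check equal expression.

Protection is the methylated fraction in sir4∆ divided by that in SIR+, or a lower bound if SIR+ is undetectable.

I'll accept continuous growth if it gives the same protection at the same harvest density. If early protection is much greater, I'll report timed values with their induction times.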